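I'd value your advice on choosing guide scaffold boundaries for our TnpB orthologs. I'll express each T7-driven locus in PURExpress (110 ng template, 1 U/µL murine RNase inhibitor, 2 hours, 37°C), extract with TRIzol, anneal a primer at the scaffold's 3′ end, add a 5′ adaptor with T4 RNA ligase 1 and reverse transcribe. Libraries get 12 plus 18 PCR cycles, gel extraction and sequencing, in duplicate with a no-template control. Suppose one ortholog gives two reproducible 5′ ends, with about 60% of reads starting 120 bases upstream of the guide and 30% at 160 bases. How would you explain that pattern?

The first thing to ask is which RNAs can become reads. Two transcription starts might seem a natural explanation, but T7 transcripts begin with a triphosphate, and T4 RNA ligase 1 needs a 5′ monophosphate. With no conversion step, your library largely excludes primary transcripts. Reverse transcription stops lack the adaptor, so they drop out too.

Could these ends be incidental breakdown? Hydrolysis and RNase A-type enzymes leave unligatable 5′ hydroxyls. A trace nuclease leaving phosphates is possible, but would have to produce 90% of your reads at two sites in a purified system. TnpB, which is translated in the reaction and can process its own RNA through its RuvC domain, is the likelier source. Your no-template control cannot distinguish these possibilities.

The proportions are less secure than the positions. Ligation depends on end structure, while 30 PCR cycles and gel extraction can favour the shorter product. A twofold bias is quite plausible and would erase the difference, and unprocessed RNA is missing from the denominator altogether.

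I would read this as two processed 5′ ends, most likely generated by TnpB, with the 160-base form being an intermediate or an alternative product. Repeat with a RuvC-inactive mutant, which should lose TnpB-generated ends, and with RppH treatment to reveal primary transcripts, especially if either end lies at the predicted T7 start. Take 120 bases as your candidate compact scaffold, but compare both lengths in a DNA cleavage assay before fixing the boundary.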